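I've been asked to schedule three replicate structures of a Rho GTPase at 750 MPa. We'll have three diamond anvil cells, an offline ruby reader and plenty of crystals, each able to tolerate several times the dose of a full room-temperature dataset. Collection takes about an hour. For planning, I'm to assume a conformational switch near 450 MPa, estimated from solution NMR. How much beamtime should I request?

Radiation damage would be most people's worry, but our dose allowance is ample. What could govern the timetable is that every replicate must pass from one conformation to another while remaining a crystal. Molecules locked together by packing probably switch as a body only slowly, and fast compression may strand them in assorted states, wrecking the periodicity.

If I book one afternoon and ramp all three straight up, I could get three matching failures. Their agreement would look like firm evidence of a pressure limit, although it might reflect only their shared treatment.

Ras crystals avoid such failure when they spend a night well below their transition. I can't assume that Rho needs this or will respond to it, but I have no evidence that extra time at 750 MPa would serve instead.

I'll ask for two sessions with a night between them. In the first, I'll compress a spare crystal while watching resolution and cell volume, because packing may move the switch away from the NMR value. If diffraction collapses there, I'll load all three cells afresh and park them at roughly two-thirds of that pressure, or 300 MPa if 450 proves right. They'll sit for 12–16 hours. Next day I'll recheck pressures and take just one to 750 MPa. If it diffracts, the others follow. If not, they stay parked for longer, so I'll request a reserve slot on a third day.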